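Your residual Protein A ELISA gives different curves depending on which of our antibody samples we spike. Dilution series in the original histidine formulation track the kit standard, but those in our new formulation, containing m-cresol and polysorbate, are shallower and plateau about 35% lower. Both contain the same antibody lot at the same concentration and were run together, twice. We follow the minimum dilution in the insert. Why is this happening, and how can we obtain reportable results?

The likeliest cause is interference from m-cresol or polysorbate, affecting antibody binding or the dissociation of Protein A from your product. The insert's minimum dilution may be insufficient for this formulation.

Spike Protein A into antibody-free new buffer and each excipient separately. Suppression there identifies the culprit. If only antibody-containing samples fail, suspect incomplete dissociation and check the pH during pretreatment.

Try further dilutions of 2, 4 and 8 times, accepting 80 to 120% recovery and corrected results agreeing within 20%, provided the quantitation limit still meets your specification. Otherwise, qualify standards in matched buffer or test before the excipients are added. Buffer exchange is a fallback, with spiking beforehand to check losses.

Please don't report the nonparallel results or apply a 35% correction.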